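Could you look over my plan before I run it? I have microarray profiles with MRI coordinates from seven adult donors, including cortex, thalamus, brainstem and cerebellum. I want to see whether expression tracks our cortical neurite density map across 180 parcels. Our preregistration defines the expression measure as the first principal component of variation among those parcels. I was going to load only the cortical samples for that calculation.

Go ahead with cortex alone. I would keep the other structures if you were deriving directional axes by partial least squares against coordinates, where their differences help locate brain-wide trends. Your measure is defined by variance within cortex, and position plays no part in estimating it. Adding cerebellum and the rest would probably make the leading component separate structures.

Correct for donor, average expression into your 180 parcels, center each gene, and run PCA. Correlate the first component with neurite density, use a spin test, and check stability by omitting each donor.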